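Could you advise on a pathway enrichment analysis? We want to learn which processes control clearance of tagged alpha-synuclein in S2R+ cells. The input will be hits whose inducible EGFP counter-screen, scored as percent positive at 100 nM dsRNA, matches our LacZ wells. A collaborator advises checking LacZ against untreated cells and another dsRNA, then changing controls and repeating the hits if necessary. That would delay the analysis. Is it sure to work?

Yes, the comparison will tell you whether LacZ is a suitable baseline, and it is worth the delay. In assays like yours, control dsRNA can lower EGFP. If yours does and you skip the check, knockdowns that reduce expression equally will enter your list as clearance genes. Your enriched pathways could then reflect how the transgene is expressed.

I cannot promise as much for the replacement step. People have changed controls and retested, but without a parallel comparison showing that this eliminates the bias. Here is how I would proceed.

1. Set the largest expression loss you would accept as unchanged.
2. Make an unrelated dsRNA with no predicted 19-nucleotide matches to Drosophila transcripts, using the same preparation as for LacZ.
3. On a single plate, include untreated cells, buffer-only cells and each dsRNA at 100 nM. Induce them identically. Collect both percent positive and fluorescence per cell, and complete three independent runs.
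4. If both dsRNAs agree with untreated cells well inside your limit, keep LacZ and use your list as it stands.
5. If they are similarly reduced, try a lower dose, and look at handling if buffer is reduced as well. Continue comparing hits with a control at their own dose. Switching the denominator to untreated cells could strip real clearance genes from the list for a loss that any dsRNA would cause.
6. If LacZ alone is reduced, retire it. Accidental silencing of one host gene would be a possible explanation, but you need not settle the mechanism to act. Adopt the unrelated dsRNA and retest the retained hits against it for both EGFP expression and synuclein clearance, since both calls depend on the baseline.

Run the enrichment on the genes that still change clearance while leaving EGFP within tolerance of the control you have checked.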